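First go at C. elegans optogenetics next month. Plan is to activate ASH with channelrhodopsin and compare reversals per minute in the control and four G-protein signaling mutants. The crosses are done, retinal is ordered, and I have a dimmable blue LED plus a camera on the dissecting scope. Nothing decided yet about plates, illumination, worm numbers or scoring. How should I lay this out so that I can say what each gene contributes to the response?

Score reversal probability per pulse, latency and time spent backing, because reversals per minute can make one long reversal look like a weak response.

Grow L4s overnight in darkness on OP50 with or without 100 µM all-trans retinal. Test 30 adults per genotype and condition, singly and blinded, across three days on thin lawns. Film under red light, recording a minute of baseline, then five two-second pulses a minute apart. Start near 1 mW/mm² and find intensities giving roughly 20, 50 and 90% control responses. The no-retinal worms reveal innate blue light avoidance.

Channelrhodopsin bypasses sensory transduction, so a gene acting there may look normal. Add a 1 M glycerol drop test to catch that, check that transgene expression matches, and use ASH-specific rescue to locate any defect.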